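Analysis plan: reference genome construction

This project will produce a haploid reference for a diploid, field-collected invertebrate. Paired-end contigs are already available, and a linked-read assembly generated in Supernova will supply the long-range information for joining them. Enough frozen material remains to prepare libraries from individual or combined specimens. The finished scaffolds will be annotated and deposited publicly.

We will sequence one specimen and scaffold with a single pseudo-haplotype from its pseudohap2 export. Megabubbles exports, especially from pools, will be excluded because their alternative haplotypes can pass into scaffolds built from clean contigs, falsely duplicating many or most complete BUSCOs.

Because pseudo-haplotypes may also retain surplus alleles, acceptance of the guide will depend on BUSCO duplication, the extent of half-depth sequence, and length relative to the specimen's k-mer estimate. Evidence of haplotigs will trigger Purge Haplotigs and reassessment. BUSCO will be repeated after scaffolding, and depth-supported duplicates will be preserved.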